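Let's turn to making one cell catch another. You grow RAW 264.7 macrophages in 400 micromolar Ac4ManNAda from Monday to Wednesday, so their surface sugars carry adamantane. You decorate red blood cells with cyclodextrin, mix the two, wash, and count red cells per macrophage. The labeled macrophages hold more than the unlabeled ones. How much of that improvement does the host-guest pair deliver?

You can't tell yet, because labeling activates macrophages. Before any cyclodextrin arrives, CD11b is up, and CD86 and F-actin are near lipopolysaccharide levels, even though nitric oxide stays flat. So offer the same labeled batch coated and uncoated red cells. That difference estimates recognition. Then compare labeled and unleabled macrophages on uncoated cells. That estimates activation. Finally, check those markers after free amantadine, up to 800 micromolar, and after 2 millimolar ManNAc. Expect partial activation from the tag and none from the sugar. Beyond this cell line, you'll have to check for yourselves.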